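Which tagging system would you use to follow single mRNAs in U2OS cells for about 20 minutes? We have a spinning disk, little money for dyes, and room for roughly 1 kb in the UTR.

I'd use 12 MS2 stem-loops in the 3' UTR with a nuclear-localized tandem MCP fused to mStayGold, or mNeonGreen if you already have it. That needs no dye and takes about 0.7 kb, whereas standard 24-loop arrays exceed your limit.

Express MCP stably from a weak promoter such as UbC and pick dim cells, since free protein hides spots. Grow the repeats in Stbl3 at 30°C and include an MCP-only control.

Start with a 100x high-NA objective and 50 to 100 ms exposures. Fast mRNAs need about 10 frames per second, so use short bursts across the 20 minutes, or image every 1 to 2 seconds for anchored ones.

PP7 works equally well if it's on hand. If bleaching limits you, try MCP-HaloTag with JF549, which uses very little dye.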